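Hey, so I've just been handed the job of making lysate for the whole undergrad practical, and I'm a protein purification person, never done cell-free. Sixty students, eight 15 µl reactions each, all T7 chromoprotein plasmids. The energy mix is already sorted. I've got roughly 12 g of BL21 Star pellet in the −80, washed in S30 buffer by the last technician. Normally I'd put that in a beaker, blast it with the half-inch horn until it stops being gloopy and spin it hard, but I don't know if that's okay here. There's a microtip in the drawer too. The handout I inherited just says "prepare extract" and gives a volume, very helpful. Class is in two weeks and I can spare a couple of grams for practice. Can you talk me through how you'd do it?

Sonication is fine, but go gently with the microtip, because heat and overprocessing kill activity. You need about 2.4 ml for 480 reactions at one-third extract, so aim for 4 ml from 5 to 6 g.

Practise on 2 g, resuspended in 2 ml of cold S30 buffer with 2 mM DTT, skipping lysozyme and DNase. Sonicate 1 ml portions in ice water at about 30% amplitude, 10 seconds on and 20 off, without foaming, for 30, 60 or 120 seconds of on time. Spin at 12,000 g for 10 minutes at 4°C and flash freeze the supernatant. If you overdo the sonication, incubating the supernatant for an hour at 37°C and respinning before freezing may recover some activity. Properly sonicated BL21 Star doesn't need this "run-off" step.

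Test overnight at 30°C with the class plasmids, with and without added T7 polymerase, since the cells may not have been IPTG induced. Repeat the winner at the same tube volume, pool, and store single-use aliquots at −80°C.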